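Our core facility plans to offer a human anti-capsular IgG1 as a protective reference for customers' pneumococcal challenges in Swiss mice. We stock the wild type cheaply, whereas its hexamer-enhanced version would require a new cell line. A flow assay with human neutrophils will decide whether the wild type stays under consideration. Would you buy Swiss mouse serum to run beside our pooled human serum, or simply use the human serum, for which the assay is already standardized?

Best answer: This is a pass-or-fail test of something that cannot act alone, and your standardized version gives it a collaborator from a different species than the one it will meet in use. A failure under those conditions might belong to the pairing, and say little about the product.

The collaborator in your case is complement. A wild-type anti-capsular IgG1 can remain weak at 8 µg/mL in human serum, yet drive phagocytosis in mouse serum and protect mice. The complement source is the probable explanation, though it is unproven and the evidence involves only one parent antibody. You might pay for a cell line when a modestly larger dose of your existing stock would serve.

Buy the mouse serum, handled to preserve complement activity, and include it in the deciding assay. At 2.5% it supports uptake by human neutrophils. Titrate the wild type twofold from 8 µg/mL, opsonize for 20 minutes at 37°C, then shake for 30 minutes with one neutrophil per ten bacteria. Include an irrelevant IgG1, and a duplicate series in mouse serum heated at 56°C for 30 minutes, where complement-dependent uptake should disappear. Keep raw fluorescence values so that any change between sera stays visible. If the wild type works in mouse serum, take it forward and establish its protective dose from bacteremia and survival.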